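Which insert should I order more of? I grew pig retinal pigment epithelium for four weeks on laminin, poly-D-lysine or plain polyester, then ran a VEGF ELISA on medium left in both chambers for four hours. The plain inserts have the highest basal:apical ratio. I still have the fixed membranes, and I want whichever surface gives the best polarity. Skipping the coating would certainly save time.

Ordering plain inserts now could mean abandoning a coating that polarizes your cells well. Over four hours, coated cultures can show equal or apically weighted VEGF even when their membrane proteins are correctly placed.

Cut frozen cross-sections from those membranes and stain bestrophin-1 (BEST1). For each side of the cells, divide summed fluorescence by signal area. Then divide the basolateral value by the apical one, expecting more than one in correctly polarized cells. Rank surfaces by the mean across pigs, treating gaps within donor variation as ties. Your ELISA is supporting evidence only.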